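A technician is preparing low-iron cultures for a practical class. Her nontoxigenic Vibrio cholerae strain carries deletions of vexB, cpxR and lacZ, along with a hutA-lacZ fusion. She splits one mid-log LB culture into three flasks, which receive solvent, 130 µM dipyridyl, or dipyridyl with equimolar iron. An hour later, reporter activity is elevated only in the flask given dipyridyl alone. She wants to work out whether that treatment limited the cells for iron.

Begin with the promoter's two inputs: hutA output increases when Fur lets go or when CpxR activates it. In efflux mutants with working Cpx signalling, the second input mimics starvation, and iron reverses both. Separating them then takes several Fur targets and a cpxR deletion.

This strain already lacks cpxR, so that input is zero in every flask. It follows that the chelator's effect can be read through Fur as usual. Divide each treated activity by the solvent value. An increase that iron cancels means the treatment limited the cells for iron.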